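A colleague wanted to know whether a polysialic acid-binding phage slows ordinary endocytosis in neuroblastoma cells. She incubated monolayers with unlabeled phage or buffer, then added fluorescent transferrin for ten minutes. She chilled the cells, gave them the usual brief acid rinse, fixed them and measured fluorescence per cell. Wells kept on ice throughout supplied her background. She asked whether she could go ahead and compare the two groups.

Yes, she can. Acid rinsing becomes a problem when the quantity measured is internalized phage, because particles bound to polysialic acid can stay on the surface and be counted as inside. That calls for displacement with soluble polysialic acid and subtraction of an unlysed titer. Here the phage carries no label and nobody is counting plaques, so any that remains adds nothing to the signal. All the label is on transferrin, for which a brief acid rinse is standard. She should subtract her cold background and compare the groups as planned.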